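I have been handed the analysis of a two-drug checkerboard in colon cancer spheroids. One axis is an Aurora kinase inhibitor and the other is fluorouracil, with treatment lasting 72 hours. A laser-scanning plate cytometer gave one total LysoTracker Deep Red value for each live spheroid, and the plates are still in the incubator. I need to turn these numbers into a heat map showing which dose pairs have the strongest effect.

My first instinct is to hunt for bright, senescent wells, but that would favor the least affected spheroids. This dye stains the viable rim, so totals should sink along both axes. Even arrest without death lowers them, since lost growth outweighs the small gain in brightness. I will subtract background and map inhibition as 100 × (1 − treated total/vehicle total), expecting effects before anything visibly dies. Support for this readout is limited, and my model may differ, so I will measure ATP on these plates today and check that the maps match.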